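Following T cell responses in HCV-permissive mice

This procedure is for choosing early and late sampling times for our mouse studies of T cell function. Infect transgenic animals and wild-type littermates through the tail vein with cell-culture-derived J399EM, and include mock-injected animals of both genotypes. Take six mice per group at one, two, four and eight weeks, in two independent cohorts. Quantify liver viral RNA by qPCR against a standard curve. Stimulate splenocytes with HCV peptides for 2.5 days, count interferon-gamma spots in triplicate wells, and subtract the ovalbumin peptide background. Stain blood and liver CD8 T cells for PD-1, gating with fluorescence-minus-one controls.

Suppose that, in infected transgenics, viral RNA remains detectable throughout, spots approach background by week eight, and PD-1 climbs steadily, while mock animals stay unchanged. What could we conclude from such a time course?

J399EM is a single culture-adapted clone derived from the genotype 2a isolate JFH-1, so every infected animal starts with the same virus. Another strain could present different epitopes or replicate at a different level, shifting the size and timing of the response. That would matter if we were predicting the course of other HCV infections. Here we are choosing sampling times for further work with this virus in these mice, and a defined inoculum helps make those times reproducible. Using one clone also gives no reason to doubt the response itself, which is measured against an irrelevant peptide and mock-injected animals.

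We could conclude that the transgenics mount an HCV-specific T cell response that fails to clear the virus and fades as infection persists. Viral RNA is still present at week eight, so the decline is not the ordinary contraction that follows clearance. The unchanged mock animals argue against ageing or injection as the cause. Together with rising PD-1 on CD8 cells, this is the pattern expected of developing T cell exhaustion, although spot counts measure lost function in the spleen without separating silenced cells from cells that have died or left.

For the early sample, use week one or two, whichever gives the higher background-subtracted spot count across both cohorts. Use week eight for the late, poorly responsive state, and add week four when the transition is of interest.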